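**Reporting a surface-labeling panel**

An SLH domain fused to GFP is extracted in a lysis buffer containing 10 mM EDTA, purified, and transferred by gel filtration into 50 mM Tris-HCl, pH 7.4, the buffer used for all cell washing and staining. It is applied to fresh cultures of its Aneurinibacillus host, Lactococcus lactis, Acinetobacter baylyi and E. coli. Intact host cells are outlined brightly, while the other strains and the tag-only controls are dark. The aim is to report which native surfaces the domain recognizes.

Before accepting a dark sample, consider what the cells were exposed to. Negatives become ambiguous when bacteria encounter EDTA before or during labeling, since it releases lipopolysaccharide and disrupts S-layers that might hold a ligand. In that circumstance, each species needs an untreated counterpart.

Here, EDTA was used only to extract the protein. Gel filtration removed it, and the test cells were washed and stained in plain Tris. These are already untreated cells, and the panel can be read at face value.

Report binding to the Aneurinibacillus host and no detectable binding to the tested strains of the other three species. The bright host shows that the fusion is active, and the dark tag-only controls show that GFP does not account for its signal. Give the strain names, probe concentration, buffer and exposure settings, and present phase-contrast images beside the fluorescence images.

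Keep the conclusion to these strains and their accessible surfaces. Whether a ligand lies beneath the outer membrane is a separate question that would call for permeabilization. The stated aim requires no additional treatment.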